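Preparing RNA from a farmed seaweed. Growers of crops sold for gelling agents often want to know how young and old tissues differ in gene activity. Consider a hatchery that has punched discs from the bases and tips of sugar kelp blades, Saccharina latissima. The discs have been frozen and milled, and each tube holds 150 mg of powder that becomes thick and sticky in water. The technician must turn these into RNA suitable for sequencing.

Identify the lineage before choosing reagents. Had this crop been an agar-yielding red, CTAB would sacrifice most of the recoverable RNA, and a brief guanidine and silica column procedure would be preferable despite the polysaccharide. Kelp belongs to the browns, whose phenolics and alginate are the likely reason columns perform poorly on them. The conventional treatment for sticky tissue therefore stands. Disperse the frozen material in CTAB buffer, extract with phenol-free chloroform, precipitate with lithium chloride, then wash and redissolve the pellet. Confirm quantity and integrity on triplicate portions before processing the rest.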